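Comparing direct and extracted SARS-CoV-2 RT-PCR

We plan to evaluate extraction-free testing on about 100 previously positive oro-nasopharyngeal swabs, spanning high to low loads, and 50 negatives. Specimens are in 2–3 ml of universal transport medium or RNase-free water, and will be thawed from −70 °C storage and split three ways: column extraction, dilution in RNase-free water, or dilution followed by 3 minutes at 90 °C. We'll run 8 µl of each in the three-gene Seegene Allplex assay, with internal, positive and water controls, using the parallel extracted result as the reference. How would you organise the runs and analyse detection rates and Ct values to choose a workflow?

If I imagine choosing the wrong workflow despite perfect controls, I look first at storage, which those controls never experienced. Could freezing have degraded the RNA? At −70 °C with one thaw, I'd expect losses of roughly a cycle or less, affecting mainly borderline specimens. All three arms share that thaw, and the reference is re-extracted, so storage loss won't be counted against direct testing. Freezing could also release some RNA and flatter the unheated arm, but PCR's own heating releases RNA too, so I'd expect a modest effect.

The other blind spot is RNase activity after thawing, which a protected internal control could miss. That would require appreciable waiting, so prompt, cold handling should keep it small.

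I'd therefore keep the design. I'd thaw once, mix, split and run each specimen's three preparations on the same plate, distributing loads, media and negatives across plates. I'd fix the dilution, internal control addition and rules for positive, inconclusive and invalid calls beforehand.

For each direct method, I'd report positive and negative agreement with the parallel extraction, with confidence intervals, broken down by medium and reference Ct, such as below 30, 30–35 and above 35. Old positives that now extract negative get listed separately. I'd compare heated with unheated detection by McNemar's test, and examine paired Ct differences per gene with Bland–Altman plots, counting non-detects separately. Smaller specimen input alone costs about 3.3 cycles per tenfold difference, so I expect misses to cluster at low loads.

I'd choose, for each medium, the simplest workflow meeting preset limits, for example at least 95% positive agreement and few invalid results, weighted to the laboratory's usual load distribution. I'd then confirm it on a small fresh series at rollout.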